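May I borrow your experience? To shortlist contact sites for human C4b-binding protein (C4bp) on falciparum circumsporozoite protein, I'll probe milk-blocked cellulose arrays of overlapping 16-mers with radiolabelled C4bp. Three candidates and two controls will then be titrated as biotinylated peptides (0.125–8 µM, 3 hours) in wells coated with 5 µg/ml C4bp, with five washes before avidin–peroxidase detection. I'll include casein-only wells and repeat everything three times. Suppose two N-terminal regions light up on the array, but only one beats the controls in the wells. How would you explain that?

A cellulose spot holds peptide at very high local density, and C4bp usually carries seven identical alpha chains, so one molecule can grip several peptides at once. Even weak contacts can then survive washing. Your wells reverse that arrangement. C4bp is fixed, the peptides bind individually, and each has to stay on through five washes before avidin arrives. A peptide that dissociates within seconds will be gone, however well it bound during the three hours.

I do wonder whether a 16-mer might adopt a shape that it never takes in the intact protein. But both assays use short peptides, so that offers little explanation for the difference between them. It would matter most for a sequence normally buried or held in a rigid fold, whereas the circumsporozoite N-terminus is largely flexible. Peptides are a reasonable way to shortlist sites there.

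So I would explain your result mainly by avidity. The region that beats the controls, assuming its signal rises with concentration and stays low on casein, binds well enough to work in both formats. The other probably makes a weak or nonspecific contact that the dense spot amplifies. Its binding site could also be masked when C4bp adsorbs to plastic, so the negative wells don't exclude a contribution in the whole protein.

I'd take the first region forward as your leading candidate contact site and list the second as an unconfirmed array hit.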